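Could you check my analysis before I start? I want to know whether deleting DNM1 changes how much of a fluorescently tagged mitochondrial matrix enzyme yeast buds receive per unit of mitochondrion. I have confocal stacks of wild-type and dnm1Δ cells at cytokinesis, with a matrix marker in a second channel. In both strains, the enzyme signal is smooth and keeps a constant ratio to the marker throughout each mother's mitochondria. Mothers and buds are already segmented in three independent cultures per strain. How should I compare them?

Most people would first divide each bud's enzyme signal by its mitochondrial volume and compare the two strains. That is the right analysis here.

It would fail if you were testing whether fission helps mothers retain matrix aggregates. Unopposed fusion in dnm1Δ produces nets, where aggregates cluster, and this can hide a retention defect. Volume cannot correct for such uneven cargo, so that question needs tubular dnm1Δ fzo1Δ cells. Your enzyme, however, follows the matrix marker everywhere in both strains. There are no deposits for nets to concentrate, so volume is a fair denominator and your existing strains are enough.

1. Subtract background and sum the enzyme fluorescence within each mitochondrial mask.
2. Divide by the volume measured from the marker, using the same segmentation rules throughout.
3. Divide each bud's value by its mother's to account for differences in expression.
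4. Average both measures within cultures, and report the strain differences with confidence intervals, treating cultures as replicates.

Report inherited mitochondrial volume too, since buds can receive different total amounts at the same concentration.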